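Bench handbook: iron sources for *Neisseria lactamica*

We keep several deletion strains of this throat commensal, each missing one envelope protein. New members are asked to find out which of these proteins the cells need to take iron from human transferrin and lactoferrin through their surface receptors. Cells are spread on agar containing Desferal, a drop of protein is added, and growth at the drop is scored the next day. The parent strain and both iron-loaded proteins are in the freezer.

1. **Obtain a receptor-null strain for each protein.** Use a *tbpA* deletion for transferrin and an *lbpA* deletion for lactoferrin. Bare agar around a drop shows only that the medium cannot feed the cells. Within the drop, transferrin probably sheds iron that other transporters collect, even after size-exclusion purification.

2. **Pour plates at 10, 20, 30, 40 and 50 µg/ml Desferal.** Run the parent and both nulls on all five. Lactoferrin grips iron more tightly, so its threshold may differ.

3. **Spread 100 µl of log-phase cells diluted to OD600 0.05.** Skip iron starvation, which is unnecessary and weakens growth.

4. **Spot 5 µl of iron-loaded protein at 50 mg/ml directly on the agar.** Add buffer and non-host transferrin spots to reveal nonspecific feeding.

5. **Keep only concentrations where the null fails and the parent grows strongly.** This step matters most. At the first concentration that clears the lawn, a receptorless strain may grow as well as its parent, so an essential gene could look dispensable.

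6. **Test every deletion at both ends of each protein's accepted range.** Include the nulls each time. If a null grows on its protein, repeat with more chelator. For isolate comparisons, stay comfortably above the lower boundary.

7. **Resuspend each patch in 1 ml of buffered saline and read OD600.** Use five or six replicates so that partial defects can be seen.

8. **Interpret both ends together.** Heavy chelation can make an accessory gene look essential. Suspect an indirect role if a strain keeps some growth where the null fails, or struggles on both proteins. Follow up with double mutants and complementation.

The concentration series comes from visual scoring of one *Moraxella catarrhalis* background on one medium, and iron release is an inference. Find our own boundaries, and find them again whenever the strain, medium or protein dose changes.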